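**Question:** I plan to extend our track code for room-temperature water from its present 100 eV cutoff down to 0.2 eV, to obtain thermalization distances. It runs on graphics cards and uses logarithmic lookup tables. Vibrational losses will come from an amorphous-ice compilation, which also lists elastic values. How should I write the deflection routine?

**Best answer:** The new energy range would be filled from measurements on a related material. Having the same molecules doesn't guarantee the same transport, and inferred coefficients also inherit the assumptions used to infer them.

With ice, the doubtful column is the elastic one. Even read correctly as isotropic momentum transfer, it can make paths too straight and distances too long in liquid, chiefly below 20 eV. The cause is unknown, and rescaling cannot cure the whole range.

Fill your tables with liquid-derived elastic mean free paths and their matching angular distributions. At each energy, store the inverse cumulative distribution of (dσ/dΩ)sin θ for drawing θ, and choose the azimuth uniformly. Groups disagree about the discrepancy, so check the finished routine twice: against photoinjection distances below 2.5 eV, and against the 7–8 nm root-mean-square separation from radiolysis at 8–14 eV.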